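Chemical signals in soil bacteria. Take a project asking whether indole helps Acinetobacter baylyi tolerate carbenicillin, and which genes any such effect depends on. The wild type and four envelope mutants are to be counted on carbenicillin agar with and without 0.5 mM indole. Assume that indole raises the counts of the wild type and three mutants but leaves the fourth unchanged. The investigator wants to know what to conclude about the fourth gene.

Conclude only that protection was not detected at 0.5 mM. In Pseudomonas aeruginosa on ampicillin agar, mutants missing oprM, mexB or ampC are unprotected at one indole dose and protected at another. If Acinetobacter behaves likewise, a dispensable gene could look necessary.

Find carbenicillin doses that suppress the wild type and fourth mutant strongly and equally. Plate dilutions at 0, 0.25, 0.5, 1 and 2 mM indole, with and without antibiotic, enclosing each concentration separately. Divide antibiotic counts by matching antibiotic-free counts at 24 hours. A repeatable increase over the zero-indole fraction shows protection.

A reader might ask, "Can I count on this working, and what if the mutant still doesn't respond?"

It reveals protection in those three Pseudomonas mutants, but how completely protection returns, and whether other species follow suit, remain unsettled. Confirm that your wild type responds, then add 0.05 and 0.1 mM. If the mutant remains unprotected, restore its gene. Claim a requirement within that range only if doing so restores protection.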